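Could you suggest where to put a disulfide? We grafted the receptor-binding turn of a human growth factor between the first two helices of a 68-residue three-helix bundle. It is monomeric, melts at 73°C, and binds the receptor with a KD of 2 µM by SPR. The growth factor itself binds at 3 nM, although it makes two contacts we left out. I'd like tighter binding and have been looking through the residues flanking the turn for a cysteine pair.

Search the whole bundle, and make sure one candidate joins the far ends of helices one and two. Helices are stiff, so tying those ends may reposition the turn. Such a scaffold-only bond can improve affinity more than tenfold and beat one beside the motif. Your 73°C melt does not exclude this, because a folded bundle can still be splayed.

First, mutate the two omitted contacts in the growth factor and take that mutant's KD as your target. Next, list interhelical pairs with Cβ separations of about 3.5–4.5 Å and χ3 near ±90°, sparing receptor contacts and residues that shape the turn. Make three variants: the far-end pair, a pair near the graft junctions, and a pair tying the motif to helix three.

Exclude disulfide-linked dimers, then run all three beside the parent. Scout from 5 nM to 50 µM and follow with a twofold series around each KD, allowing for slower dissociation. Choose by affinity and off-rate. Evidence for distant sites is limited, so let this comparison decide.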